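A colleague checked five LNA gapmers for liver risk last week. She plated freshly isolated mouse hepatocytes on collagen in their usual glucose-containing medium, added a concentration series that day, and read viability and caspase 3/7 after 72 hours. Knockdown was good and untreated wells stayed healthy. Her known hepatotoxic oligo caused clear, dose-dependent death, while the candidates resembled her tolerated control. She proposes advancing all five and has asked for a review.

Cells can hide mitochondrial injury when they draw much of their ATP from glycolysis. That is why hepatoma lines in glucose may respond only weakly to a gapmer that injures mouse liver, even when calcium ensures uptake. For those lines, dosing for two to five days in glucose-free medium with 10 mM galactose, 10% FBS and 9 mM added CaCl₂ can make death and caspase activation much clearer, though the gapmer evidence is slim.

Her cells, however, are fresh primary hepatocytes, which already rely on oxidative phosphorylation. They lack the glycolytic escape that the sugar change is meant to close, and her toxic control confirms that they can report injury. She should keep her medium and finish the ordinary analysis.

1. She should subtract cell-free background and divide each signal by that of oligo-free hepatocytes in the same medium, putting all the oligos on one scale.
2. She should record that untreated cultures were healthy and the controls separated. This validates the run and supports her 72-hour reading.
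3. She should set viability and caspase thresholds from those controls, since they show what harmful and tolerated oligos look like in this preparation.
4. She should inspect each full concentration curve for falling viability or rising caspase activity. Any borderline well can be repeated with propidium iodide to check for death.
5. She should advance the candidates that stay within the thresholds, which by her description means all five.

Her report should say that no hepatocyte toxicity was detected over the tested range. Cultured hepatocytes can still miss immune-mediated injury, so the animal work needs its normal liver enzyme measurements and histology. Her reading of the experiment is sound, and the proposal can go ahead.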